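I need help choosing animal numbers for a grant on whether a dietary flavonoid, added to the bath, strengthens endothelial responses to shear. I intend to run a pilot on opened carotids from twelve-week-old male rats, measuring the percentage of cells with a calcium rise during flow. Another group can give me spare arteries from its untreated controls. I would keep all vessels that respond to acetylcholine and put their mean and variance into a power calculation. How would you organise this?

A quick calculation from spare arteries could base your whole grant on an artificially silent baseline. When rats are killed with the pentobarbital product Pentoject, their excised carotids lose almost all flow-evoked endothelial Ca²⁺ signalling despite washing. About nine cells in ten still respond to acetylcholine, so your rule would keep those vessels, and their mean and variance would misrepresent normal tissue.

1. Agree on euthanasia first, since "untreated" says nothing about it. Request approved CO₂ overdose. Euthatal at 200 mg/kg intraperitoneally also works, but decline Pentoject tissue and do not assume other brands are equivalent.
2. Prepare saline on the day with (mM) 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂, at pH 7.4. Pyruvate improves the peaks but does not undo Pentoject's effect.
3. Pin each carotid open and incubate for 30 minutes at 37 °C in 5 µM Cal-520/AM with 0.02% Pluronic F-127 and 0.35% DMSO.
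4. Wash, allow 30 minutes at room temperature, and place it face down on 200 µm spacers in a chamber 1.5 cm across.
5. Acquire at 10 Hz while perfusing at 1.5 ml/min, and again 20 minutes later. Then give 100 nM acetylcholine.
6. Expect both stimuli to work. If neither does, inspect for damage and poor loading. If only flow fails, check perfusion and pyruvate, followed by shear and the preparation.
7. Assign one carotid per rat to flavonoid and the other to vehicle, and calculate the standard deviation, s, of the within-rat differences. For a smallest worthwhile difference d, 80% power at a two-sided 5% level needs roughly 7.85s²/d² rats. Refine that with a paired t-test calculation.

Take the spare arteries on the group's CO₂ days, and budget for the same euthanasia method throughout the main study.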